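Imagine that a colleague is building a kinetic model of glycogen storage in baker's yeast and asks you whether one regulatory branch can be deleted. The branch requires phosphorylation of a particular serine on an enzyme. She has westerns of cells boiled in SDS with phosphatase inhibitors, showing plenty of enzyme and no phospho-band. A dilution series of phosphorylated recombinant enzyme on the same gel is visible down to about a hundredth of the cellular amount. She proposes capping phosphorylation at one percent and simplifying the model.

Her arithmetic assumes that the signal from the cells reached the gel intact. But look at the routes the two samples took. The cellular enzyme was extracted, and the standard was pipetted from a tube. Heating cells in SDS can make a phospho-specific band vanish while the protein remains easy to see, and inhibitors do not guarantee protection. So she has no upper limit yet, and the branch has to stay until she tests the extraction.

Here is what you tell her to do. Grow one culture, pellet two portions at four degrees, and freeze them at once in liquid nitrogen. Boil one in SDS. To the other, add about 300 microliters of cold 50 millimolar Tris at pH 7.5, with 150 millimolar sodium chloride, 5 millimolar EDTA, one percent Triton X-100, 50 millimolar sodium fluoride, and protease inhibitors. Shake with half-millimeter glass beads for three rounds of a minute, cooling in between, aiming for five micrograms of protein per microliter. Add SDS loading buffer, then heat just half at 95 degrees for five minutes. She now has three samples, and she runs fifty micrograms of each together and compares phosphorylated with total signal.

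Suppose the beads reveal a band. She checks that it is missing from a viable mutant without that serine and from excess unphosphorylated enzyme. If it passes, her cap was based on a false negative. If only the unheated half shows it, she works without heat from now on. If both halves do, something else in the hot extraction is suspect. Either way, those ratios are relative, so she cannot enter them as occupancies.

Suppose everything is still blank. Then she adds the standard before lysis, checks its recovery, and goes on to consider enrichment and growth conditions.

I should say that this failure rests on little evidence, and most phosphoserines withstand brief boiling. But one gel is a small price before removing a mechanism from a model.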